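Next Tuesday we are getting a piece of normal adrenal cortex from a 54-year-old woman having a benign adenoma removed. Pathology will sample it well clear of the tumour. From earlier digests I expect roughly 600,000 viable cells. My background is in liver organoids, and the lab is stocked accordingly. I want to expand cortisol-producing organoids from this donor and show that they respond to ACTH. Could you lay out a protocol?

The main change from your liver routine is to leave out the Matrigel and grow these cells floating. Embedded adult adrenocortical cells tend to grow adherently, and you should expect to lose most when you passage them. They form organoids by assembling with their neighbours, and a gel probably keeps them apart.

1. On Tuesday morning, coat a 24-well plate with 1.6% Pluronic F-127 in PBS for two hours at room temperature. Wash twice with PBS.
2. Mince the cortex and digest it in 1,000 U/mL collagenase I for 30 minutes at 37°C. Quench with 10% serum and filter through a 70 µm strainer.
3. Prepare advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Add, in ng/mL, WNT3A (200), R-spondin1 (500), EGF (50), FGF2 (50), FGF7 (25) and FGF10 (100).
4. Resuspend the cells in this medium alone and seed about 30,000 per well, giving you twenty wells.
5. Feed every three days, taking care to keep the aggregates. They should appear within a week. If cells spread on the plastic, suspect the coating.
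6. At each passage, divide cells recovered by cells seeded, and let that figure set her split ratio and timing.
7. Confirm that ACTH raises cortisol secretion. Expect abundant lipid droplets and mostly NR5A1-positive, CYP11B1-positive cells, with few positive for SULT2A1 and almost none for CHGA.

Collect what you need by passage three. Growth drops off afterwards, even though the organoids can look healthy for months. They will be mainly fasciculata-like, without normal zonation or a medulla.

The evidence against Matrigel is limited and qualitative, so other matrices remain possible. If you want to try one, use a spare aliquot and compare its recovery after passaging with that of the floating wells.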